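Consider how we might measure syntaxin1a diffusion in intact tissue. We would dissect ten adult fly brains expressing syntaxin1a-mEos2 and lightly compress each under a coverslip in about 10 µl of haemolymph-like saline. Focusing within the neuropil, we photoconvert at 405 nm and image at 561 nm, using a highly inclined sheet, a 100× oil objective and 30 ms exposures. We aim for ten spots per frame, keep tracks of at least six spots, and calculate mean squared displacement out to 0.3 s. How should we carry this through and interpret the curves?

My first thought is whether I would be tracking molecules or moving tissue. For a membrane protein diffusing at roughly 0.1 µm²/s, I expect steps of about 0.1 µm per frame and displacements of about 0.35 µm over 0.3 s. Drift would need to approach several tenths of a micrometre per second to compete. A settled, lightly compressed brain should move far less, and coordinated motion of the spots would expose any bad recording.

Next I wonder about track length. Six spots span only 0.15 s, so the 0.3 s point comes from tracks with at least eleven. Fast molecules leave focus sooner, which could flatten the tail and mimic confinement. However, bleaching ends many tracks regardless of speed, and the expected displacement is smaller than the focal depth. I would expect a modest bias at late lags, with little effect on the initial slope.

Localisation error also matters in scattering tissue. A rough precision of 30 to 40 nm adds about 0.004 to 0.006 µm², compared with about 0.012 µm² for one diffusive step. That is noticeable, but it is an offset that a fitted intercept absorbs.

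I would go ahead, sealing the coverslip, imaging promptly in superficial neuropil and adjusting the 405 nm light to keep spots well separated. I would link with a limit of roughly 0.4 µm, average curves within each brain, and fit the first four lags to MSD = 4Dt + b. A fixed brain would establish the immobile floor. I expect curves that rise above that floor and bend gradually, reflecting mobile and clustered syntaxin in small neuronal processes. The early slope gives an apparent two-dimensional diffusion coefficient. Before calling the bend confinement, I would check that it persists using only tracks of eleven or more spots, remembering that neurite geometry can restrict motion as well as molecular trapping.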